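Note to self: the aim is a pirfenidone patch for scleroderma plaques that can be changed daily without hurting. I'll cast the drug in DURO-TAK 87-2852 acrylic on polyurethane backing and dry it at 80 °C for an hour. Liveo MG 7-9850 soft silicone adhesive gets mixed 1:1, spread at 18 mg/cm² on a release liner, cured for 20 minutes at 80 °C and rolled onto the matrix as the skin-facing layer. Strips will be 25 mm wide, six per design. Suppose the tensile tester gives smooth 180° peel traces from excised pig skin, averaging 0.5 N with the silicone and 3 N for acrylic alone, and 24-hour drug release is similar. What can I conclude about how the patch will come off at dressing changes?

The silicone design peels at one sixth of the force of the acrylic, on strips of equal width. However, the tester records whichever separation happens most easily, and the layered patch can part at the skin, within the gel, or between the gel and the matrix.

Variation in pig skin is unlikely to create a sixfold difference across six strips per design. Stretching of the polyurethane contributes to peel force, but both designs share that backing. Pirfenidone or acrylic residues might interfere with a platinum cure, except that the silicone cures separately, before it meets either. Similar drug release is encouraging for delivery, although it says nothing about mechanical integrity.

That separate cure matters in another way. I am rolling an already crosslinked silicone, roughly 180 µm thick, onto a chemically dissimilar adhesive with no primer or tie layer. Acrylic adhesives generally grip cured silicone poorly, which is why release liners are coated with it. Meanwhile, the soft gel can settle into the texture of the skin and may hold there more firmly than it holds the matrix.

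The backing and acrylic could therefore lift away while the silicone stays behind. That would give a smooth trace near 0.5 N just as plausibly as clean, gentle removal would, and a transparent film on pig skin would be easy to overlook. A patient would then have to rub or pick it off a fragile plaque every day.

I can conclude only that something separates at 0.5 N, and I cannot yet claim painless or complete removal. My expectation is that the patch will delaminate and leave silicone on the skin, which I consider more likely than not, though unproven. My one check is to locate the separation on strips left in place for 24 hours, examining both the skin and the peeled face under magnification for the gel layer. Only if the gel stays on the patch will I report 0.5 N as the force of removal from skin.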